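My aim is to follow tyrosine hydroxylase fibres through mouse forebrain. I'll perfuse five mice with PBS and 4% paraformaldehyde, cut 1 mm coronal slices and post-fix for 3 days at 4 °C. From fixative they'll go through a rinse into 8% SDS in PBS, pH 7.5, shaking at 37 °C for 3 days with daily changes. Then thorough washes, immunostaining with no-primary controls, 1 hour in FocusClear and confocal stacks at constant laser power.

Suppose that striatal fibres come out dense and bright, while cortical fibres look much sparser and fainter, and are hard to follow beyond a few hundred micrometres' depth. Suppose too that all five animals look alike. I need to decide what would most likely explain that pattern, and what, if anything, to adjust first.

The signal reflects how much tyrosine hydroxylase is present, whether antibody reaches it, and how efficiently light enters and leaves. Striatum contains an exceptionally dense dopaminergic plexus, whereas cortical catecholamine axons are sparse and fine. Even perfect preparation therefore gives a large contrast. If cortical labelling were absent, only haze, vessels or puncta resembling the no-primary controls would remain. Continuous, branching, varicose fibres indicate real staining.

Protein extraction by SDS without a hydrogel could weaken the signal. However, three days in paraformaldehyde provides extensive crosslinking, and bright striatal fibres argue against wholesale loss or epitope masking. Extraction should also be greatest near the exposed surfaces, so it poorly explains fibres that are visible there and fade deeper down.

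Depth losses are more readily optical. At constant laser power, residual scattering and refractive mismatch push thin axons below background long before a bright plexus disappears, and one hour in FocusClear may leave the centre incompletely matched. Limited antibody penetration could look similar, although antigen-rich striatum should then show the sharper staining rim. Imaging a freshly cut cross-section distinguishes these, because a stained core implicates the optics.

The likeliest explanation is normal regional innervation combined with ordinary attenuation at depth, consistent with all five animals looking alike. The first adjustment should be to acquisition, setting exposure for cortex and increasing power or gain with depth, helped by a few hours in FocusClear. Fixed settings should be kept for intensity comparisons. Longer antibody incubation is warranted only if the core is unstained, and nothing here calls for a hydrogel.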